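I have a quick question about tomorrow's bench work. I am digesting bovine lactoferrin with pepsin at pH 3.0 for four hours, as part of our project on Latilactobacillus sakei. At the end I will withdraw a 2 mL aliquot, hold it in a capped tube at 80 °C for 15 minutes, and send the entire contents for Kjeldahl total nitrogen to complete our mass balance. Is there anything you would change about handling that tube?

Your handling is fine. The way you stop pepsin matters when you measure antibacterial potency: heated bovine lactoferrin digest is some twenty times weaker against at least one L. sakei strain than digest taken to pH 8.0 with NaOH. This aliquot is used entirely for total nitrogen, and neither treatment changes how much nitrogen it contains. Mix the digest before sampling, transfer any precipitate along with the liquid, and allow for the nitrogen contributed by pepsin. Go ahead and heat the tube as planned.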